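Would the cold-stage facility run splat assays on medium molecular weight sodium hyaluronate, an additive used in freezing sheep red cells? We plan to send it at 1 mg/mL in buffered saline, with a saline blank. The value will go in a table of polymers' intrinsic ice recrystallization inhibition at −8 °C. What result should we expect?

An additive tested apart from its working mixture can mislead, since the other components may change what it does. This polymer is an example: it can inhibit recrystallization with red cells present while appearing inactive alone. That becomes an error, though, only when the isolated result is used to describe the cell suspension. Your table lists intrinsic activity, which is exactly what a cell-free assay measures.

Expect grains about as large as those in the blank, and send the two solutions as planned. We will splat 6 μL onto a slide at −78 °C, anneal for 20 minutes at −8 °C, and average the ten largest crystals per field in three independent replicates. If the groups match, enter "no detectable inhibition alone at 1 mg/mL".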